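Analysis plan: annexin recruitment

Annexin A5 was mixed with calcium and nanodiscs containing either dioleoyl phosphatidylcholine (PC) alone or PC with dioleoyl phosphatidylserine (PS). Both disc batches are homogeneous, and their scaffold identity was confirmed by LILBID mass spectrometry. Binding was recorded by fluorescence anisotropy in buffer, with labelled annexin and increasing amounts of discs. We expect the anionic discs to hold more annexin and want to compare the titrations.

The binding readout comes from intact discs in water, where annexin meets exposed headgroups. Charge becomes a poor guide when counting lipids left on scaffolds after LILBID disruption. There, dioleoyl PS and PC are retained about equally, possibly because scaffolds mostly contact tails. Our spectra served only to identify the scaffold, so that concern does not affect the titrations. We will subtract the annexin-only baseline, fit binding curves at matched calcium concentration and compare apparent affinities across replicates. Tighter binding to PS discs will be read as ordinary headgroup recognition.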